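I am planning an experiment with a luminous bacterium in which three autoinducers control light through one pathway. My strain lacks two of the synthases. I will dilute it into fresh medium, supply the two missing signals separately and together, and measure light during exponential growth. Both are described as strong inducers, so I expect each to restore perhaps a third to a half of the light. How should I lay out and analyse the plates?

Allow for one signal giving almost no light. Where unoccupied receptors keep phosphorylating a shared relay, they can override a single occupied one. In freshly diluted Vibrio harveyi luxM luxS cells, expect HAI-1 alone to be roughly a thousandfold weaker than AI-2, although it can double the response to low AI-2.

First list everything present at read time, including the product of your intact synthase. In V. harveyi that is CAI-1, which accumulates near stationary phase and may contribute to strong overnight responses credited to HAI-1. Predict each well from light measurements made with the same total blend.

Next, cross your signals at zero and about 0.1–25 µM, adjusting the range for your organism. Divide blank-corrected light by optical density to obtain R. Signals A and B are more than additive if R(A+B) > R(A) + R(B) − R(vehicle). Test any apparently inactive signal alongside a low dose of its partner before discarding it.

Findings differ among labs, and the ratio may not transfer. Check by reading early and late, and by testing a triple synthase mutant with and without the third signal.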